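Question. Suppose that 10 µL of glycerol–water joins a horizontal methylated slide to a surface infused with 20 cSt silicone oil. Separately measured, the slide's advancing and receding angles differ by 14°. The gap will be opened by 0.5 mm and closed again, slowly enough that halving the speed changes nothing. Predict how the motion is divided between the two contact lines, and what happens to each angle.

Model answer. Viscous drag might seem the main complication, but the independence from speed rules it out. What matters is that a lubricated boundary and an unlubricated one are in liquid contact. A mobile film can spread from the first to the second, and if wetting there is incomplete, it probably leaves a wedge of liquid that traps the edge. Movement then goes to whichever edge yields more easily.

The slide receives oil but has no texture to sustain a film. Predicting two freely sliding ends would be wrong, and even the dry 14° would underestimate how far its angle changes.

The sizes cannot be deduced from this argument, but are known for these materials. The infused end does almost all the sliding, changing radius by about 0.5 mm at a steady 98–100°. On the slide, the radius changes by less than 0.1 mm, and the angle sweeps about 30°, roughly double the dry range. It declines from around 95° towards 65° on stretching and recovers on compression, with no advancing or receding plateau. To verify this, plot each end's angle and radius separately against height, and confirm oil transfer with dye.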